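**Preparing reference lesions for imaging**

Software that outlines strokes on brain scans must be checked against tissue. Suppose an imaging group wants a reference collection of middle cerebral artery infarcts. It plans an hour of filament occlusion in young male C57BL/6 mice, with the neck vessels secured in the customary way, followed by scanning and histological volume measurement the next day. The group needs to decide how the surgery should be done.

Lesion volumes in this strain can include a second vascular territory. In roughly half the animals, the posterior cerebral artery has no basilar supply, so customary common carotid closure can add hippocampal and thalamic infarcts, making lesions about twice as large.

Three measures are required together. The common carotid stays open, with entry through the external carotid. A temporary pterygopalatine tie restricts collateral flow. A short coating, about 1.5 mm, spares the posterior artery's origin. Because support is limited and laboratories disagree, examine posterior histology before accepting any brain as a reference.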